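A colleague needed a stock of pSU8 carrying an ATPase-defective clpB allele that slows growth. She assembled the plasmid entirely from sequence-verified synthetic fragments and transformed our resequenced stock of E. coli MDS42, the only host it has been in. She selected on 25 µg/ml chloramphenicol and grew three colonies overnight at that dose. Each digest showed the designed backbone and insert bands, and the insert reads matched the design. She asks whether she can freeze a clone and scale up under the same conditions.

Yes, her routine procedure is sound for this host.

A burdensome insert in a pSU8 or pSW vector does sometimes call for different handling. If the host carries IS10, even 25 µg/ml chloramphenicol can select plasmids in which that element has landed just upstream of the cat coding sequence, probably because it boosts resistance in struggling cells. The backbone gains 1.3 kb while the insert still reads perfectly. In XL1-Blue, or in an unverified stock of DH5α, it would therefore be sensible to select at about 10 µg/ml from transformation onwards.

However, she used MDS42, a reduced-genome strain from which the insertion sequences have been removed, and our stock has been resequenced. The DNA was synthetic, so it could not have brought the element from an earlier host. With no source of IS10, there is no such insertion for the antibiotic to favour. Lowering the dose or comparing doses over serial passages would add work without addressing a real risk.

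She should carry on as follows.

1. Streak one verified clone on 25 µg/ml chloramphenicol, and grow a starter culture from a single colony.
2. Freeze part of that culture in glycerol, and keep the original miniprep as a reference.
3. Inoculate the large culture directly from the starter at the same dose, and harvest it after overnight growth.
4. Digest the final preparation beside the reference, and check that the bands agree.
5. Sequence the insert in the batch that will be used. A gene that slows growth can still acquire point mutations or deletions in this strain.

The choice of dose would need another look if she later moved the plasmid into a host that might contain IS10. For the present preparation, she can go ahead as planned.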